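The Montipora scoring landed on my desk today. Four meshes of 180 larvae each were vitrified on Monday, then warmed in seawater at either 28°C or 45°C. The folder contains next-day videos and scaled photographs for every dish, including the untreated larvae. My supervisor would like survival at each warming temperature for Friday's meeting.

Before dividing by 180, I need to know whether these swimmers are whole. Vitrification and warming can apparently leave fragments that swim normally, so the temperature that breaks more larvae could look better.

I'll tally only forward swimmers with the controls' shape, then measure about 100 per group at random, untreated included. Volume is (4/3)πb²c, taking b and c as the long and short half-axes. Each percentage gets its median volume ratio to untreated larvae beside it. Wherever that ratio is well below one, I'll write "swimmer yield" and explain that survival may be considerably lower.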